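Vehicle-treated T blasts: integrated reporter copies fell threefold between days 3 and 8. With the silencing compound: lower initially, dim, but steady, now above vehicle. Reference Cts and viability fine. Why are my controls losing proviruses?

Your controls are probably losing the cells that carry proviruses. If expression slows or kills infected blasts, uninfected cells overgrow them, while silenced cells escape that cost. Reference Cts only reflect DNA input, and viability misses arrested or already disintegrated cells.

1. Selection against expressing cells fits best. Vpr can worsen it, but copies can fall even with single-round reporters lacking Env, Vpr and Nef. Copy numbers alone don't prove outgrowth, so follow reporter brightness, CellTrace dilution and Annexin V from days 3 to 8. Bright cells should divide less or die more.
2. Your day 3 signal may include unintegrated DNA or plasmid, which then dilutes out. Run a control with raltegravir present from infection, plus a no-Alu control if you use Alu-PCR. Substantial signal in either means you need background correction or size-selected DNA. Nuclease-treating the stock reduces plasmid carryover.
3. The compound may slow division, preserving unintegrated DNA or limiting overgrowth. Compare cumulative cell counts, and titrate down if growth differs.

Start by multiplying copies per cell by total cell number, accounting for splits. A flat or rising total suggests dilution, while a falling one means infected cells are dying or unintegrated DNA is decaying.

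Next time, sample on days 2, 3, 5 and 8, and judge integration from background-corrected Alu-LTR qPCR around day 3. Divide day 8 copies by day 3 copies at each dose. If this retention rises with dose, late counts understate inhibition, even with an integration-specific assay. The day 8 crossover doesn't show that the compound increases integration.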